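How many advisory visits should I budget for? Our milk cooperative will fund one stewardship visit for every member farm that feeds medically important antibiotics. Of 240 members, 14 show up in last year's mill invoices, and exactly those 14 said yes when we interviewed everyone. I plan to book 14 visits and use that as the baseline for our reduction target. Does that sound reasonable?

Booking 14 could leave many eligible farms unvisited and set your baseline too low. Vets also sell premix straight to farmers. No mill invoices it, and someone who dosed scouring calves for a week may honestly answer no to a question about medicated feed. The same farm drops off both lists.

Before fixing the budget, get members' permission to obtain sales and prescriptions from all their clinics, including handwritten scripts and older ones that were still valid. Pair each script with a mill delivery or clinic sale, and set aside those with neither. Keep deliveries that have no script. Ask members, "Did you add anything from your vet to feed or milk during an outbreak?" Then book every farm with a purchase or reported use, and repeat that process when you assess the target.

Your list might hold only about half the farms, although evidence for that size is slim, so don't just book 28. If only mills supply your members, 14 may stand. Meanwhile, write "at least 14, with direct veterinary sales not yet checked."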